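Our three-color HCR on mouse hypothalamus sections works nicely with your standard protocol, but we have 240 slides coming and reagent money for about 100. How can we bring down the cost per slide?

I'd halve the reaction volume first, then dilute the hairpins, which are usually the main recurring expense. You need to reach about 40% of your current cost per slide, and the two together should get you close.

Draw a tight hydrophobic barrier or use a Parafilm coverslip so that 40 to 50 µL does the job of 100 µL, and keep the chamber well humidified. Then try each hairpin at 30 nM instead of 60 nM, keeping the overnight amplification. At 50 µL, that is 0.5 µL of each 3 µM stock, so you use a quarter of the hairpins and half the probe. Try 6 nM overnight too (1 µL of each stock per 500 µL of master mix). That can be enough to call positive cells in paraffin sections, but needs checking in your tissue. Leave the probe concentration alone for scarce receptor transcripts, though abundant neuropeptides such as Avp, Oxt or Pomc often tolerate half or less.

Before ordering, compare the standard protocol with half volume at 60, 30 and 6 nM on adjacent sections, two slides each. Image them identically and take the lowest concentration that preserves positive cell counts for your weakest target. If one channel suffers, raise only that amplifier, back to 60 nM if needed.

If you haven't mounted everything, trimming to the hypothalamus and grouping sections closely saves even more. Ask for bulk pricing too. Should you still fall short, reuse probe solution once or twice for mapping slides, keeping fresh mix for quantitative comparisons, or stain fewer levels per brain before dropping any animals.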